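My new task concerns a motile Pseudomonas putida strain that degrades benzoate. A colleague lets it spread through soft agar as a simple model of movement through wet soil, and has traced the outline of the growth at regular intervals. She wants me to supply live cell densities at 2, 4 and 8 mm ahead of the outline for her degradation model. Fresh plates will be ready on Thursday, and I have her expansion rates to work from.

It is tempting to calculate these from her front speed, a broth turbidity threshold and an exponential tail. But the outline only records where cells become visible through a hazy gel, and a swimming subpopulation could extend much farther than its speed implies. With Bradyrhizobium diazoefficiens, that calculation can give 10⁵ CFU/ml where clear agar 4 mm out really contains about 10⁷. Gaps between its colonies can contain 10⁸. I cannot borrow those values for Pseudomonas, but a possible hundredfold error is reason enough to measure.

On Thursday I will start well beyond 8 mm and sample toward the centre, keeping uninoculated agar as a control. I'll suspend 100 µl portions in 900 µl of diluent by vortexing for 30 seconds, shaking for 10 minutes and revortexing. Clear samples get triplicate 20 µl drops at overall dilutions of 10⁻² to 10⁻⁶. Density is then 50 times the mean drop count, divided by the overall dilution. If my farthest sample still grows, I'll extend the transect until counts become undetectable.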